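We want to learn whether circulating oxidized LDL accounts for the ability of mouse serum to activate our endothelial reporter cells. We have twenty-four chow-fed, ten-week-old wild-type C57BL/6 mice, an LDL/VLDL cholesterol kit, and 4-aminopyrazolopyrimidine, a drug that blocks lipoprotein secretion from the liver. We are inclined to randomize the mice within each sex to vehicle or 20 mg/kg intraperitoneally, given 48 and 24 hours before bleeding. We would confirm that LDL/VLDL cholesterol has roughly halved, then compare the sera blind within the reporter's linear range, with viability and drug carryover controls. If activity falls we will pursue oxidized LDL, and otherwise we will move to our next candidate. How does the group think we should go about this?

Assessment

Chow-fed wild-type mice carry most of their cholesterol in HDL. They have little LDL, and only a small fraction of that is oxidized. The kit measures cholesterol in the whole LDL/VLDL pool, so a halving does not establish what happened to that fraction. Its concentration depends on oxidation and scavenger clearance as well as supply, and it could stay level while bulk cholesterol falls. Unchanged reporter activity could therefore dismiss a candidate that was never depleted.

A fall in activity would be ambiguous too. Aminopyrazolopyrimidine is an adenine analogue that lowers lipoproteins broadly, including HDL, and can cause fatty liver and hepatic injury. HDL carries sphingosine-1-phosphate and other endothelial signals, while a stressed liver can alter circulating inflammatory proteins. Activity could consequently fall through loss of another activator, or a real decrease could be masked by inflammation or the loss of protective HDL.

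Residual drug, reporter cell death and signal saturation are lesser concerns, because the carryover controls, viability measurements and linear range address them. Randomization and blinding are also sound, and twelve mice per group can detect a difference of about 1.2 standard deviations. None of these measures, however, identifies which serum component changed inside the animal. Neither outcome would securely support the decision attached to it, whereas removing the candidate from serum after collection would leave the other components largely intact.

The group should replace the drug experiment with immunodepletion of serum from untreated mice. Split each serum or pool between beads bearing an antibody that recognizes oxidized mouse LDL and matched control antibody beads, then compare them blind. Confirm removal with an oxidized LDL assay suitable for mouse serum, and test whether adding back the recovered material at its original concentration restores any lost activity. Pursue oxidized LDL if activity falls and returns, and move on if verified depletion changes nothing. The risk that the drug experiment would mislead is substantial, and confidence in that judgement is high.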